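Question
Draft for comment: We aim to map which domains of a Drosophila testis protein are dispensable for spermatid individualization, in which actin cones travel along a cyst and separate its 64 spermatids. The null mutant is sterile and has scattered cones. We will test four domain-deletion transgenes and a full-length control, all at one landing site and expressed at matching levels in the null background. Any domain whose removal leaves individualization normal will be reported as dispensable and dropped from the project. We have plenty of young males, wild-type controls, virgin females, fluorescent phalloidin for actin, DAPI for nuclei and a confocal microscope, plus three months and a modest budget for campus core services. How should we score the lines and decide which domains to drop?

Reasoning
The null has scattered cones, so my first thought is to stain with phalloidin and call any line with aligned cones rescued. But a normal score removes a domain from the project for good, so I need to ask how a defective line could pass.

Position effects and unequal expression are already handled by the shared landing site and matched levels. An inadequate transgene design would show up as failed rescue by the full-length control. Neither worries me.

What about the readout itself? Phalloidin shows the machinery travelling, whereas individualization means that each spermatid ends up inside its own membrane, stripped of excess cytoplasm. A deletion could restore cone alignment yet lose a separate function that couples the cones to membrane remodelling. The null cannot exclude this, because its scattered cones would mask any later role. DAPI does not show membranes either.

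Would mating tests close the gap? They would expose a line with tidy cones and no functional sperm. However, males make sperm in excess, so a line could leave many spermatids unseparated and still father plenty of offspring. Normal cones and fertility together could therefore hide a substantial defect. That is only a risk, but it is just the kind of partial phenotype a domain deletion might produce.

I need to see the finished product. Sperm tails are too tightly packed for ordinary confocal imaging to resolve their membranes, but transmission electron microscopy of cross-sections shows whether each axoneme and its mitochondrial derivatives are separately wrapped. A campus core should manage a few genotypes within three months, and screening first will contain the cost.

I will score cones and fertility in all lines, keeping any domain whose deletion clearly impairs either. Lines that pass will go for electron microscopy beside the full-length rescue and wild type, with separately wrapped spermatids counted blind in mature cysts from several males each. I will drop a domain only when those counts also match the controls.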